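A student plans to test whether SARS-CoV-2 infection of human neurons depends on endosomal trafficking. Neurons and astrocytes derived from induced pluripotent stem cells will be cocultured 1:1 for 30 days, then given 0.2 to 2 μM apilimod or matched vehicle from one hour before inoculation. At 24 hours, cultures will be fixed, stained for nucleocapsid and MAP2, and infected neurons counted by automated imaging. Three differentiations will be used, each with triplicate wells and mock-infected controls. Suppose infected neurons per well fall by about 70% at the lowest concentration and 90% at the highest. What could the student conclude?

Let's start with what the drug does. Apilimod inhibits PIKfyve, the lipid kinase needed for normal late endosome and lysosome function. Virus entering through endosomes has to reach a compartment where cathepsins can activate its spike protein, and neurons generally have little TMPRSS2 to support the alternative route at the cell surface. So we have a good reason to expect fewer infected neurons.

Our readout is a count per well, though, so could we simply be losing cells? To explain the result that way, we would need about 70% of the neurons to die or detach within 25 hours at 0.2 μM, or a similarly severe selective loss of the susceptible ones. Apilimod swells endosomes into conspicuous vacuoles, and prolonged PIKfyve loss can harm neurons, but vacuolated cells usually survive a short exposure like this. Killing on that scale is unlikely. We also already have the check in our images, since we can count all MAP2-positive neurons and express infection as a fraction of them. Modest loss at 2 μM might inflate the 90% figure, but it would leave the low-dose finding intact.

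Next we should ask which step was blocked. The drug is present throughout, and nucleocapsid at 24 hours reflects entry, replication and possibly some spread. Entry is the likeliest target, but we would need to compare early addition with addition after entry to establish that. This limits how precisely we can name the step, while leaving the broader trafficking question answerable.

The student can reasonably conclude that apilimod strongly reduces neuronal infection in these cocultures, supporting a dependence on PIKfyve-regulated endosomal trafficking. The 70% fall at 0.2 μM is the most persuasive evidence, because off-target effects and toxicity are least likely there, and it should be reported alongside total neuron counts.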